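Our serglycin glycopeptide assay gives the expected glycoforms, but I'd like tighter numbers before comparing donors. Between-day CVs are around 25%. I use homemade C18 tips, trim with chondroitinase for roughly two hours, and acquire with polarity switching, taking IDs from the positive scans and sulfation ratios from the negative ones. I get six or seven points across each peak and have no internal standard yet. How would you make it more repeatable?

I'd drop polarity switching first. Six or seven points per peak is marginal for integration, and switching can unsettle the spray. Run positive only, taking IDs from HCD and sulfation ratios from the MS1 precursors, since sulfate falls off readily in HCD but loss in a gentle source appears limited. Response can differ between polarities, so compare the ratios in your existing files, then keep to one mode for all donors. Aim for 12 to 15 points, using 60,000 resolution if that separates your species.

Add an internal standard at the same time. A heavy serglycin peptide spiked before cleanup corrects for injection and some recovery variation, while a fixed amount of bikunin added before chondroitinase also tracks digestion. Report each glycoform as a fraction of its site's total, and keep source settings gentle and fixed to limit sulfate loss. Soften them if less sulfated forms exactly coelute with heavier ones.

Next, check that trimming reaches a plateau by comparing two hours, four hours and overnight at 37 °C. Use single-use aliquots from one enzyme lot at a fixed ratio to sample. Load the tips in 0.1% TFA without organic solvent, and switch to commercial tips or graphitic carbon if glycopeptides appear in the flow-through.

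To locate any remaining scatter, inject one frozen, finished digest on three days alongside fresh preparations of the same pool. Variation in both implicates the LC-MS, whereas variation only in fresh preparations implicates digestion or cleanup. A CV of 10 to 15% is a reasonable target. Then randomize donors across days, with a pooled QC every six to eight injections.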